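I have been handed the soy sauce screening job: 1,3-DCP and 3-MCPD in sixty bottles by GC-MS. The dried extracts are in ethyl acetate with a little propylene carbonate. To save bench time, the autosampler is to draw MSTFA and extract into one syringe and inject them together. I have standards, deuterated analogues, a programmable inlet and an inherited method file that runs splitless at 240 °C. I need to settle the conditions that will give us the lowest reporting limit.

First I will turn the inlet down to 100 °C. MSTFA boils near 130 °C, so at 240 °C it probably leaves the liner before silylation finishes. Going much colder would hurt reaction, transfer and precision.

Experience elsewhere is mixed, so I will scan either side of 100 °C, with four injections per setting and 60 seconds splitless. My reference will be equal volumes of standard and MSTFA, heated at 70 °C for an hour under an unpierced septum. Dividing each co-injection area by the reference area, for equal injected amounts, gives apparent yield. I must use raw areas, because ratios to the deuterated analogues would cancel the effect. The limiting analyte's yield and precision will decide.

I expect only a third to a half of the reference response. Since my inlet can ramp, I will then try 60 to 250 °C at 2 °C/s, with 120 seconds splitless. That may bring 3-MCPD to about half and 1,3-DCP considerably higher.

Conversion will remain partial, so I will add the analogues before extraction and inject calibrants identically.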